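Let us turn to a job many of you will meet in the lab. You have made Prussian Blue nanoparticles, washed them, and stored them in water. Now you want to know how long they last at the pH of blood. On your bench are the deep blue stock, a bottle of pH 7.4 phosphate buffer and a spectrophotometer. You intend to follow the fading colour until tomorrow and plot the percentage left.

Your most important measurement comes in the first minute. Blank with buffer, mix the particles into that buffer, and read immediately near 690 nanometres. Divide every later reading at that wavelength by this one, then multiply by a hundred.

Why not start from particles in water, where they are stable? Because their colour depends on pH. Seconds after entering the buffer, the band slides to shorter wavelengths and shrinks by something like a fifth. Restore the original pH and it comes back. Choose water as your reference, and you count that harmless change as destruction.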